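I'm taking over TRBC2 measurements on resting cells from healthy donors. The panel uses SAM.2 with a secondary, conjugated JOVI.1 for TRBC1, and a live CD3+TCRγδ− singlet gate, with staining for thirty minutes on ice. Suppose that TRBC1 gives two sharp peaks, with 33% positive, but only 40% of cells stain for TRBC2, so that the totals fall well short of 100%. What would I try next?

Most people would blame γδ cells, but my gate already excludes them. What stands out is that two categories which should cover nearly everything would leave a large remainder. When one test separates cleanly, such a remainder probably belongs to the other, whose faintest members have gone undetected. Nearly all healthy αβ cells without TRBC1 have TRBC2, so I'd suspect SAM.2 long before announcing low usage or a receptor-negative subset.

It would be tempting to rescale. But if the real TRBC2 figure were 63%, dividing 40 by 73 would give 55%, where the same calculation with full detection gives 66%. I'd have a believable number that was still wrong. A fluorescence-minus-one tube wouldn't expose the missing cells either.

The thing to change is the antibody, because TRBC2 clones don't all detect the same share of cells, and indirect SAM.2 can undercount. Other labs have had mixed results, so I'd check by splitting cells from several donors and running it beside JX1.1 or KFNM. I'd judge by separation, since KFNM can resolve cells well despite an affinity like SAM.2's. I'd also verify that the secondary sees only its own primary and that JOVI.1 isn't weakened.

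To pass, a dual stain should give two distinct clusters, with double negatives down to about 3% or less. Meanwhile, and only because these are healthy resting cells with clean peaks, I could cut at the TRBC1 valley and report the negative fraction of all αβ cells, here 67%, as inferred TRBC2.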